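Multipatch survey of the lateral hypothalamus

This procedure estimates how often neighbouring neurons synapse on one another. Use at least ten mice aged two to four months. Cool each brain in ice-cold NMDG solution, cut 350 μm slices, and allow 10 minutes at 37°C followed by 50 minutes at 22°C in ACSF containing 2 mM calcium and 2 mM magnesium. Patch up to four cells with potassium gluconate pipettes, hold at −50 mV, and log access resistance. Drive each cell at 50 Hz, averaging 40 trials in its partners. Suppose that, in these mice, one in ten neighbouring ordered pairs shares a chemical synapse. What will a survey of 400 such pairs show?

Your starting expectation is 40 connections, so the question is how many the preparation could hide. The blade severs axons, especially near the surface, and hypothalamic axons may wander before contacting a neighbour. That could plausibly cost a sizeable fraction, but erasing the signal would require nearly every local axon to leave a 350 μm slice before synapsing, which is unlikely.

The solutions are fairly benign. Cold and NMDG suppress activity, but an hour of recovery allows washout and restores transmission. The 2 mM magnesium suppresses NMDA currents and modestly lowers release, while sparing AMPA and GABA-A receptors. With 2 mM calcium, trains and 40 averaged trials, even unreliable synapses should appear.

Gluconate also sets the chloride gradient and creates a junction potential of roughly 13 mV. With a typical 4 to 10 mM internal chloride, reversal lies around −90 to −65 mV, so a true −50 mV reveals inhibition. Correct for the junction potential, since it could remove most of the driving force at the higher chloride level. Visible spontaneous outward currents will reassure you.

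You should find clear connectivity, probably somewhat below 10%, at roughly 20 to 40 connections in 400 ordered pairs. These methods would be unlikely to turn one in ten into almost none.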